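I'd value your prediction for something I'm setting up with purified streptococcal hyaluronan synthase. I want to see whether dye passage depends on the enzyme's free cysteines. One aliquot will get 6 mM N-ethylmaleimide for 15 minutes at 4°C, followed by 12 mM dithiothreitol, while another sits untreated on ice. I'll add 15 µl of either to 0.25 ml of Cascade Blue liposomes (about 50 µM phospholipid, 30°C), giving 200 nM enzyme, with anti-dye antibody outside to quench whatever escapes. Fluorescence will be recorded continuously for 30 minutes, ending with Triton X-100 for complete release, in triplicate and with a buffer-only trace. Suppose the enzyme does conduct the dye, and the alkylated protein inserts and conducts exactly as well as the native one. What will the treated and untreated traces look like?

If insertion and conduction are unchanged, the traces could differ only through what else comes with the treated aliquot. Could the carried-over reagents do it? Adding 15 µl to 250 µl dilutes them about eighteenfold, to nominally 0.34 mM N-ethylmaleimide and 0.68 mM dithiothreitol. The excess thiol will already have consumed the maleimide, so you're really adding a few tenths of a millimolar each of adduct and leftover dithiothreitol.

These are small, water-soluble molecules that won't disrupt a bilayer at that level. Collisional quenching of a dye with a lifetime of a few nanoseconds would be roughly one percent at most. The dithiothreitol might reduce some antibody hinge disulfides, but the binding sites should stay intact under such mild conditions. None of that would noticeably change the release curve.

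I'd expect the treated and untreated traces to overlap within replicate scatter. Both will fall at the same rate, reach the same fractional release at 30 minutes and drop to the same floor with Triton, while the buffer trace stays nearly flat until Triton is added.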